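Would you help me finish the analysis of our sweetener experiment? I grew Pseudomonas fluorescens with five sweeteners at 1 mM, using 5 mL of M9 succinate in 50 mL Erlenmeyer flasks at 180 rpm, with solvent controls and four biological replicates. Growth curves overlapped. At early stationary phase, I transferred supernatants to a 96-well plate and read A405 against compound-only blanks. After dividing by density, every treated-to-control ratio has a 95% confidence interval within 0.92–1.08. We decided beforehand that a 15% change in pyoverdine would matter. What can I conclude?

You can conclude that none of the five substantially changed pyoverdine production under your conditions.

A negative result deserves a second look when the bacteria were grown in microplate wells, where limited oxygen may depress the controls and obscure inhibition. Yours grew in shaken flasks at one-tenth fill, which is already the well-aerated arrangement one would use to check. The plate only held supernatant for reading, after production had taken place. There is no reason to repeat the work in another vessel.

Go ahead with the usual write-up. For each sweetener, tabulate R, the density-normalized treated signal divided by the corresponding control, with its interval. If you prefer percent reduction, use 100 × (1 − R). Plot the individual replicates and mark your preset limits of 0.85 and 1.15. Every interval falls inside them, which supports your conclusion better than a nonsignificant test alone would.

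Include the growth curves, and state the strain, medium, temperature, flask size, fill volume, shaking speed and sampling phase. Keep the claim to the 1 mM concentration that you tested.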